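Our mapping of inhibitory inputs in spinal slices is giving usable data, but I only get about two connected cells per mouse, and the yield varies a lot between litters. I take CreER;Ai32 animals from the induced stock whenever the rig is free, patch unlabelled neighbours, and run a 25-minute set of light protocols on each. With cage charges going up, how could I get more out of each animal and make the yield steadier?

I'd standardise induction and screen each cell briefly before committing 25 minutes to it. Time since tamoxifen is my first suspect for the litter differences, followed by variable recombination. ChR2 accumulates over weeks, so labelled cells in mice taken early may not fire, hiding real connections.

1. Fix the tamoxifen age, dose per weight and number of doses, then book the rig for a set interval, at least three weeks later. Inducing around postnatal day 14 limits cage time. The wait may differ between lines, so plot your existing yields against days since tamoxifen.
2. Check that your flashes reliably fire a few labelled cells. Then screen neighbours with about ten flashes over two minutes, moving on if the average is flat. Use a good chloride driving force, such as 0 mV with a low-chloride caesium internal, and log every negative.
3. Trim the routine protocol to its essential ten minutes, saving drugs for each slice's last cell.
4. Patch within well-labelled regions, using consistent selection rules. Parasagittal slices often preserve more connections.
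5. Fix one slice per mouse and count labelled cells. If yield tracks labelling, adjust induction and check Ai32 copy number. Otherwise, look at photocurrent size, age and slice health.
6. Breed against homozygous Ai32, keep reporter dosage the same in experimental animals, and genotype before weaning to cut cage costs.

If a second rig is available, sharing each animal's slices can nearly double its output.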